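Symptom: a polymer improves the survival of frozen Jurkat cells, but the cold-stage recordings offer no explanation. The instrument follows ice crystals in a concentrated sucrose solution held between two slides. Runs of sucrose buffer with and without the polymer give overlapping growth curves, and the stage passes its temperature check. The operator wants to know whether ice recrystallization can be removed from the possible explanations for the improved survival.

Marking the mechanism as excluded would mistake the polymer's behavior alone for its behavior in a cell suspension. Cells can bring out inhibition that cell-free recordings miss.

Run four samples: buffer, polymer, washed cells, and polymer plus washed cells. Use the protective dose, and give both cell samples the density you freeze. With sucrose at 60% by weight, rapidly freeze 6 μL between slides and image every two minutes for 50 minutes at −8 °C. Make at least three independent preparations, and try neighboring densities too.

The decisive comparison is polymer plus cells against cells alone, which allows for physical obstruction by cells. Look for slower growth, then divide their final grain sizes in that order. A ratio clearly below both one and the polymer-to-buffer ratio indicates cell-dependent inhibition. Report it as a possible contributor to survival.

Support for this effect is limited and comes from red cells, so Jurkat cells may differ. If the curves still overlap at your working density, you have much better grounds for looking elsewhere.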